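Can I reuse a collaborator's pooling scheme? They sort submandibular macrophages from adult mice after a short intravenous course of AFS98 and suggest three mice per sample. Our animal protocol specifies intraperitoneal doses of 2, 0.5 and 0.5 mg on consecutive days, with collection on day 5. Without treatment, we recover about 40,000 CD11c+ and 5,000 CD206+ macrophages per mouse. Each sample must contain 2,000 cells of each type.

Best answer: Three may be far too few, because that pool works only if enough CD206+ cells survive. Although both types need CSF1R to develop, a short antibody course can affect them differently. CD11c+ cells drop substantially. CD206+ cells can be relatively spared with 0.75–1.4 mg in total intravenously, but both types can plummet on your schedule. These outcomes come from different labs, and neither dose nor route has been shown to be the cause.

Start by supposing that just 5% of each survives, leaving 2,000 CD11c+ and 250 CD206+ cells per animal. A 1.5-fold margin raises your target to 3,000. Dividing by each yield and rounding up gives two and twelve mice, so reserve twelve per sample.

Next, test your schedule on a handful of antibody and isotype recipients. Measure cells per gland for each type, since totals and percentages cannot show how many of each remain. Confirm any loss in sections stained for F4/80 and CD163. Repeat the division with your measured survival fractions, and let whichever type needs more animals set the pool.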